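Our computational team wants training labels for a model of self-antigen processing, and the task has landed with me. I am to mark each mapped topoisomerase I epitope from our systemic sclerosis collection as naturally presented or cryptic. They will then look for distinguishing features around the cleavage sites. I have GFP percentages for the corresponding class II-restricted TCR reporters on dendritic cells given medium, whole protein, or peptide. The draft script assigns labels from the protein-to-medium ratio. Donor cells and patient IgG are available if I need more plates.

Each GFP value reflects whatever the dendritic cells display, including peptides from proteins they make themselves. Topoisomerase I is one of those. A readily presented epitope could therefore light up the medium wells, flatten the ratio, and enter the training set as cryptic. The model would learn that example backwards.

What I most need is blockade of the unloaded signal and a less sensitive presenter.

1. I will prepare dendritic cells, monocytes, and blood mononuclear cells from one HLA-matched donor.
2. I will form complexes for an hour using purified, high-titer patient IgG, starting at a final 20 µg/mL with 2 µg/mL protein and preserving that proportion in dilutions.
3. My other conditions will be reporter alone, unloaded presenters, uncomplexed protein, patient IgG alone, protein plus healthy IgG, mapped peptide, and an unrelated TCR.
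4. Unloaded and complex-loaded cells will each be split between HLA-blocking antibody and isotype at 10 µg/mL.
5. After loading dendritic cells during overnight LPS maturation, I will incubate 50,000 reporters overnight with 50,000 dendritic cells, 50,000 monocytes, or 300,000 mononuclear cells.
6. For every pairing, I will subtract unloaded from loaded GFP percentages, and blocked unloaded from isotype unloaded. Replicate spread and the unrelated TCR will define meaningful differences.

A blockable gain on loading earns the label "naturally presented". A high, blockable baseline means possible endogenous display, so I will judge added protein on the quieter cells. Signal without presenters points to tonic activity. I will reserve "likely cryptic" for peptide-only responders with low baselines, and only if the complexes work for another reporter.

Evidence is too sparse to predict how many labels will change. Cases resting on baseline alone stay out of training until I have tried knockdown and additional donors sharing only the restricting allele, because blockade cannot exclude alloreactivity or cross-reactivity.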